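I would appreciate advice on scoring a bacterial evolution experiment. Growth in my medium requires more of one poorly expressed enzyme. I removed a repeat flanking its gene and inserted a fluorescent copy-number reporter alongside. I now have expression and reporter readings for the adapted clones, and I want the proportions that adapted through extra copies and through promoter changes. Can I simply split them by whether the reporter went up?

That split would inflate the promoter class. A brighter reporter supports amplification, but a steady one cannot exclude it. Duplications still arise without the repeat, and selection has no reason to keep the reporter inside them.

Assay the enzyme's gene by qPCR against a faraway single-copy locus, keeping growth without selection brief. With near-perfect efficiencies, dosage is 2^(ancestral ΔCt − clone ΔCt), where ΔCt is target minus reference. Sequence each promoter too, and tally amplification, promoter change, both or unassigned. Evidence on typical proportions is narrow, so rely on your own tally.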